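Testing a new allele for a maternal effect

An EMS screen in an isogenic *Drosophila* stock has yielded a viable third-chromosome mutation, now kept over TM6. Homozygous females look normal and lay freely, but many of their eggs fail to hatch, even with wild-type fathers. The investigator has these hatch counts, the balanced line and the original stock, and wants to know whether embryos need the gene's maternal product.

Use both parental females and balancer sisters as controls. An inbred parent can itself lose half its eggs, hiding a mutant that fails for another reason. Sisters mask recessive background defects and can exaggerate the effect.

Mate all three genotypes to one wild-type stock. Score 300 to 400 eggs each after 48 hours at 25°C, and compare the controls first. If they disagree substantially, hatching cannot establish a partial effect.

Next, fix short collections about 50 and 90 minutes after laying, at least 150 eggs per cross, and stain with DAPI. Through cycle 8, cycle ≈ 1 + log2(nuclei); estimate later cycles from peripheral nuclei. Fit an ordinal logistic regression of cycle on genotype and collection time. Test the three pairwise P values, smallest first, against 0.0167, 0.025 and 0.05, stopping at the first failure.

Find where parental embryos stall, remove those arrests from every genotype, and refit. Report both fits and the fractions removed. A maternal effect is supported if the controls now agree and the mutant differs from both. Defects sharing a stage require outcrossing or transgenic rescue.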